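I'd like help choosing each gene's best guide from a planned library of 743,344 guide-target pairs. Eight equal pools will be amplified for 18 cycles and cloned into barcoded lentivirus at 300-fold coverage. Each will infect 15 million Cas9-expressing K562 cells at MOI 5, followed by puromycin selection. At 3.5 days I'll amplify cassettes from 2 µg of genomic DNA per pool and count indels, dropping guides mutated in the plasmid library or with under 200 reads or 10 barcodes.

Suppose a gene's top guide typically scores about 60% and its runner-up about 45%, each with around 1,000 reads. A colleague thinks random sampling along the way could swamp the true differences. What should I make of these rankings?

Each integrated cassette is either edited or unedited, so a guide's precision depends on how many independent cassettes you sample. The narrowest step sets that number, and further PCR or sequencing only copies what got through.

Each pool holds about 93,000 guides. Cloning at 300-fold is comfortable, and 15 million cells at MOI 5 give roughly 800 integrations per guide. The genomic DNA step is much tighter. At roughly 10 pg per near-triploid K562 cell, 2 µg represents about 200,000 cells, or a million cassettes. That is only about 11 molecules per guide, before any PCR losses, so your 1,000 reads would be repeated readings of around a dozen templates.

With that sample, an editing frequency near 50% has a standard error of roughly 15 percentage points, and the difference between two guides has one of about 21. Your 15-point gap falls within that noise, and picking the highest score favors lucky guides. The 10-barcode cutoff would discard much of the library while still admitting very noisy estimates.

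Your colleague is right: these rankings could roughly separate active from inactive guides, but could not reliably tell the best from the runner-up. Amplify about 60 to 100 µg per pool, split across many reactions. That gives roughly 300 to 500 templates per guide and cuts the error on a difference to around 4 points. Then tally editing by barcode and check the winners in an independent infection.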